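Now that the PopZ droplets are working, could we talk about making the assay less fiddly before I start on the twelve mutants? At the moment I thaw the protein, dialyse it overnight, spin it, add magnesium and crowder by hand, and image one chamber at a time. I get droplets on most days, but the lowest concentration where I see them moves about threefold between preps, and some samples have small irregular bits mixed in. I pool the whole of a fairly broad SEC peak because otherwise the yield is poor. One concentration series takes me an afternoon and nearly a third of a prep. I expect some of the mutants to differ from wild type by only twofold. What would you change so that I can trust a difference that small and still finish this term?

I'd fix the prep first, then move to plates. The broad peak probably mixes oligomeric states and some aggregate, which could explain both the bits and the drifting threshold.

1. Test the front, middle and back of one peak at equal concentration, checking gels and A260/A280. Keep a consistent, clean window and recover yield by growing more culture. Watch for mutants that shift the peak.
2. Run SEC in assay buffer without magnesium or crowder, and snap freeze single-use aliquots. If these match fresh protein, drop the dialysis.
3. After thawing, spin for ten minutes at about 20,000 g, then measure the concentration.
4. Use 20 µl samples in a sealed, passivated 384-well glass-bottom plate. Start them by multichannel with one batch of 2x magnesium and crowder mix, and image automatically at a fixed time and temperature.
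5. Locate each threshold coarsely, then bracket it in 1.3-fold steps, since twofold steps would hide your effect.

For the number you report, I'd spin down droplets and measure the supernatant by Bradford, with matched standards. That estimates saturation concentration from two or three tubes, with imaging confirming that the material is droplets. Turbidity is quicker for ranking but also counts aggregates.

Before starting, check that three wild-type preps agree within about 30%. Then purify mutants in fours alongside wild type, and repeat the interesting ones from independent preps.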